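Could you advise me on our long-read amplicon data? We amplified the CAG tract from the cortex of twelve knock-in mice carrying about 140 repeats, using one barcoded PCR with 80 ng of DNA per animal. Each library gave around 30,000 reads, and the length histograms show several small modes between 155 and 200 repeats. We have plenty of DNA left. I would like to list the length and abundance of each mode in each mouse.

Go back to the DNA first. Your reads count PCR products, which may descend from far fewer long templates than you added. Modes can therefore change position and height between reactions, and deeper sequencing only measures one reaction's accidents more precisely. The evidence is thin and comes from capillary traces, so check your platform with about eight PCRs on a few samples.

Then run at least three to five independent, separately barcoded PCRs for every mouse. Increase that to (s/d)² if needed, with s the pilot standard deviation and d your target standard error.

Normalize each histogram and fit Gaussians until about 98% of its area is explained, using early tail DNA for baseline width. Match modes across reactions within a tolerance well below their spacing. List mean position, height and area with standard deviations, and state how many reactions contained each mode.

Confirm that modes stay put with threefold more DNA, and check length bias with known mixtures. Where few modes recur, report the averaged histogram and expanded fraction.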